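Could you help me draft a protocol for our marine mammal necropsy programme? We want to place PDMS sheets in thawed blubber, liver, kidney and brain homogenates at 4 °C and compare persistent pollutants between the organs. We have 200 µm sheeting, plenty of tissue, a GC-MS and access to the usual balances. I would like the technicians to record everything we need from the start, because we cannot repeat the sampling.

Silicone comes out of tissue carrying absorbed lipid, whose pollutants inflate the apparent polymer concentration. Weight gains average about 1% but vary widely. Brain gives around half the gain of the leaner kidney, so fat content cannot replace weighing.

1. Record each clean, dry sheet's mass, m, on a microbalance.

2. Equilibrate with enough tissue to keep depletion below 5%. One workable schedule is 48 hours unmixed in blubber, or 72 if lean, and seven to nine days in other organs, relocating sheets eight to ten times daily.

3. Wipe, rinse briefly with water, dry and reweigh. Record the fractional gain, f.

4. Using triplicates and blanks for each organ, verify that gains exceed noise and agree with blank-subtracted extractable lipid.

5. Calculate C = A / [m(1 + Kf)], where A is the blank-corrected amount and K the compound's lipid/PDMS partition coefficient.

Sheet-by-sheet correction is a reasonable first choice, though not a guaranteed improvement. Make it your default, with organ means reserved for when weighing noise dominates.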